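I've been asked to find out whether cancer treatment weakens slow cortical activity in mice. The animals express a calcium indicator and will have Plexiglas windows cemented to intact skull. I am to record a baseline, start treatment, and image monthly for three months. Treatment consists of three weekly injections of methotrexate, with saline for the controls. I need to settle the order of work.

Can I put the windows in before treatment? I would hesitate if this were whole-brain radiotherapy. X-rays can degrade a Plexiglas window that is already cemented on, at least on anecdotal evidence, and a poorer view could be mistaken for weaker activity. Controls with unexposed windows wouldn't account for that. In such a study I would implant afterwards, or first compare irradiated and sham windows.

My mice get only injections, though. No window will receive radiation, so I have no reason to delay surgery or run an irradiation pilot. Giving up the baseline would just cost me the ability to compare each mouse with itself.

Windows can still cloud with time, and the mice will get older, but both things also happen in the saline group. I'll randomize age-matched animals, implant them on the same schedule and hold the imaging settings constant.

I'll use the usual order: implant, allow recovery and acclimation, record the baseline, inject and reimage. Then I'll compare change from baseline between the methotrexate and saline groups.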